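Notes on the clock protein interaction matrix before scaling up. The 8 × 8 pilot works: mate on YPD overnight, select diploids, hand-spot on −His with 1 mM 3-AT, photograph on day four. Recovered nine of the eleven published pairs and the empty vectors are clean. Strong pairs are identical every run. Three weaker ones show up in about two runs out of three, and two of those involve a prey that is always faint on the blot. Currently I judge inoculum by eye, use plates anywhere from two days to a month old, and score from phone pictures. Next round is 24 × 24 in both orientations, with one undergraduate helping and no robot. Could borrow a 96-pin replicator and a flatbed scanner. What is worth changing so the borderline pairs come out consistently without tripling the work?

The assay is sound, and my borderline pairs are probably just near threshold, so I'll standardise inoculum and plates first.

1. I'll grow diploids to saturation in 96-well plates of −Leu/−Trp, dilute to about OD600 0.2 by one fixed factor and stamp with the borrowed replicator. Spot-checking a few ODs is enough.

2. I'll pour one batch per run at a fixed volume, add 3-AT below 55°C, and use plates within two weeks after equal drying.

3. I'll stamp onto −Leu/−Trp and onto −His with 0 and 1 mM 3-AT, since weak pairs may hold up better without it. New baits get an autoactivation check first.

4. The 1,152 combinations fill twelve plates per condition, or about fourteen with empty vectors and strong and borderline controls. I'll run two independent matings and repeat only disagreements.

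5. I'll scan on days four and seven with fixed settings, scoring against each bait's empty-vector spot.

Before scaling, I'll run the three weak pairs this way from three independent matings, which also trains the undergraduate on pinning. If the faint prey still wavers, I'll try fresh transformants, then move its activation domain to the other terminus, and treat its negatives as inconclusive. Should it stay faint, the proteasome may be clearing it, so if MG-132 strengthens its band I'll retest just those pairs on plates with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for uptake, beside DMSO/SDS controls. Anything still intermittent gets a tenfold dilution series and is reported as weak.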